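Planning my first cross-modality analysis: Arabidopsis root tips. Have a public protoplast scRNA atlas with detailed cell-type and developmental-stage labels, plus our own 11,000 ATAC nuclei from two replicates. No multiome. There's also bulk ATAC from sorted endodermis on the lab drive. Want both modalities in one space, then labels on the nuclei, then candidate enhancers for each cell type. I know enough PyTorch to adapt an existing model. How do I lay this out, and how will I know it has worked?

I'd use GLUE (scglue), which is written in PyTorch and integrates unpaired data through a graph linking peaks to genes. Run Seurat CCA label transfer first as a baseline and fallback.

- Prepare the RNA by removing published protoplasting-induced genes and trimming the atlas to the root zones you sampled.
- For ATAC, remove organellar reads and doublets, call peaks per cluster, and compute LSI, dropping depth-correlated components.
- Link peaks to gene bodies plus about 2 kb upstream, since long mammalian windows span too many Arabidopsis genes. Train with 2,000 to 4,000 variable genes and replicate as batch.
- Keep training unsupervised. Adding a classifier loss on the atlas labels tends to make GLUE's ATAC labels less accurate, perhaps by shaping the space around RNA distinctions that chromatin doesn't follow. Plants may differ, but keep such a loss only if it beats the unsupervised model across seeds on independently annotated ATAC nuclei.
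- Transfer labels by nearest neighbours (start with 30), assigning cell type before stage and leaving ambiguous nuclei unlabelled.
- Call peaks again per cell type. Candidate enhancers are specific peaks outside core promoters that appear in both replicates and track a nearby gene's expression.

Keep the sorted endodermis out of training. Its distinctive peaks should score highest in your predicted endodermis, ideally defined against whole-root ATAC so shared promoters don't dominate. Also look for agreement with ATAC-only clusters and the baseline, and withhold markers such as SCR, MYB36, GL2 and COBL9 to check afterwards.

A well-mixed UMAP proves little, because alignment can force mixing. Expect weaker labels near the meristem, and treat enhancers as candidates until tested with reporters.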